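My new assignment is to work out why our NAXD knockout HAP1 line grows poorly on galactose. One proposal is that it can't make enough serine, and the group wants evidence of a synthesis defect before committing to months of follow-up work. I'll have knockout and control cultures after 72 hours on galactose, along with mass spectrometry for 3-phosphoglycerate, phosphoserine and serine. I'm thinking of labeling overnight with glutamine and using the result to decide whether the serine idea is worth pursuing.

The follow-up depends on a clear answer about synthesis, so I need plenty of label in the precursor. Glutamine can detect this block, but it supplies little labeled 3-phosphoglycerate, and I could undervalue a faint signal.

I'll instead give the galactose cultures [U-¹³C₆]glucose for 10 or 30 minutes, spiked into their existing medium at a piloted dose. Growing them on glucose would hide the defect, whereas the pulse shows it. Both lines label 3-phosphoglycerate well and to a similar extent, and the knockout passes less label into phosphoserine and serine. I'll calculate each fraction, after natural-abundance correction, as M+3 over the total of M+0 through M+3. I'll also keep unpulsed wells for pool sizes.

I won't convert the labeling gap into a percentage serine shortfall during growth, as the two lines might handle sudden glucose differently. With matched precursor labeling and reduced product labeling, I'll report a block after 3-phosphoglycerate, and then test in separate growth experiments whether that block contributes to the poor growth.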